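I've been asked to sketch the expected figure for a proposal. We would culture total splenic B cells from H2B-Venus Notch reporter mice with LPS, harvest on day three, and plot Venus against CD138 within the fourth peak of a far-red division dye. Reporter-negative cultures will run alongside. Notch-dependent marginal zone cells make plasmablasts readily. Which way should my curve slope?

Autofluorescence in large blasts needn't trouble me, because the reporter-negative cultures will measure it.

I'm less comfortable inferring ancestry from an inherited label while the descendants remodel themselves. That works only if the ancestors were uniformly marked and the remodeling spares the mark. If either condition fails, the best-signaled lineage can look the weakest.

Ancestry alone would have me draw Venus rising with CD138, and the real plot would then seem to rule out a marginal zone origin. In such cultures, higher CD138 actually goes with more Venus-low cells in the same generation. Differentiation might clear the protein. Besides, about half of marginal zone cells begin dim, with the Notch target Hes1 still high, and those look more inclined to differentiate.

So I'll draw Venus falling, leave the magnitude open, and state that dilution alone doesn't make it a readable history. I'll also propose sorting bright and dim founders, measuring Hes1 in both, and culturing them apart to see whether background-subtracted fluorescence drops by more than half per division.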